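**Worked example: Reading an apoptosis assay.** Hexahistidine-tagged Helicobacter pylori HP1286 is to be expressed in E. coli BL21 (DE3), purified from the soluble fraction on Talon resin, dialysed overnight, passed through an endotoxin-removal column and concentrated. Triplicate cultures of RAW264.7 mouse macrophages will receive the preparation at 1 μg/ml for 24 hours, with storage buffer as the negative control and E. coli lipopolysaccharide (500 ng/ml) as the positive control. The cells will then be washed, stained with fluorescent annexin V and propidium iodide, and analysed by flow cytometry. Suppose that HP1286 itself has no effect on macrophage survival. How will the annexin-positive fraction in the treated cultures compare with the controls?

Annexin V reports accessible phosphatidylserine, so anything in your preparation that triggers apoptosis or damages membranes could raise the signal. The obvious candidate is E. coli lipopolysaccharide, which your storage buffer control would not contain.

The dose makes that unlikely to matter. After affinity purification and endotoxin removal, a rough expectation is 0.01 to 1 endotoxin unit per microgram of protein, giving about 1 to 100 pg/ml in your cultures. That is at least 5,000 times below your positive control. The upper end might induce some cytokine production, but appreciable RAW264.7 death generally needs much stronger stimulation. Even 10 ng/ml would require endotoxin equal to 1% of the protein's mass, implying badly failed removal. An endotoxin assay on the final stock would document the margin.

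Imidazole or cobalt from the Talon step could also harm cells, but overnight dialysis followed by dilution into medium should leave far too little.

If HP1286 is inactive, you should see an annexin-positive fraction close to that of the buffer control, reflecting ordinary background death and harvesting damage, and below that of the lipopolysaccharide control.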